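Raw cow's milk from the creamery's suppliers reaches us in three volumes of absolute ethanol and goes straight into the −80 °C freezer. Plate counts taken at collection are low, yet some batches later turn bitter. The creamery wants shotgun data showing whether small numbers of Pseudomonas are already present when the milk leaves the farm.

Begin with HostZERO host depletion, even though the milk is in 75% ethanol. Preserved bacteria do not necessarily lose their DNA to the nuclease, whereas untreated extracts are typically more than 95% bovine.

1. Include a sequenced blank for every kit. Reagents can carry Pseudomonadaceae DNA, which imitates the very enrichment you want.
2. Test depleted against undepleted portions first, alongside unspiked milk and milk spiked before adding ethanol. Ethanol tolerance rests on Brucella with this kit alone, so Pseudomonas needs checking.
3. Spin 4 mL of thawed, mixed sample at 16,000 × g to collect the cells. Remove the supernatant completely and resuspend in 200 µL of PBS.
4. Deplete, then bead beat for 3 minutes at 50 Hz in a precooled mill. Reversing the order exposes bacterial DNA to digestion.
5. Load 50 µL into TruSeq Nano whenever DNA is under 2 ng/µL, since little remains after depletion.
6. Verify Kraken2 assignments with BLAST. Adopt depletion only if Pseudomonas reads per million increase and stand clear of the unspiked milk and blanks.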